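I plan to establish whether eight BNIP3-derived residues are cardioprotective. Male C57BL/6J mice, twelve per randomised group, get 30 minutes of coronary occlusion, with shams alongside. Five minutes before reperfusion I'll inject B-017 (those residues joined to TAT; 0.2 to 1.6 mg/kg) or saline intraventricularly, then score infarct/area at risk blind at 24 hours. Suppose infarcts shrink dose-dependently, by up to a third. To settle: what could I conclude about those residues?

Let's write down what differs between our groups. One gets saline, while the others get eight BNIP3 residues plus TAT, a strongly cationic peptide that makes up more than half the molecule. Randomisation and blind scoring help us trust the difference in infarct size, and saline covers the injection itself. The shams cover surgery. None of these separates the cargo from its carrier.

Could the carrier plausibly matter? Arginine-rich peptides interact with membranes and mitochondria, can activate mast cells, and can be protective in ischaemic tissue, particularly brain. If we take a molecular mass of roughly 2.5 kDa, our top dose is about 16 nmol in a 25 g mouse. In about 2 ml of blood, that gives roughly 8 µM before clearance, delivered just ahead of reperfusion. We can't dismiss that exposure as too low for biological activity. TAT is often inactive as a control, so it may well contribute little, but it would only need to shrink infarcts by 15 to 20% to account for about half our best effect.

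Does dose dependence help us? It supports a real drug effect, but every increase in BNIP3 residues brings an identical molar increase in TAT. We would expect a rising response whether protection came from the sequence, the tag or the conjugate's general charge and hydrophobicity.

We could therefore conclude that B-017 reduces infarct size at 24 hours in male mice, by up to a third. We couldn't yet credit the eight residues. To do that, we should add TAT joined to a scrambled version of them, and ideally TAT alone, randomised alongside the other groups and equimolar with at least the top dose, with matched purity and counterion. If B-017 beats the scrambled conjugate in a direct comparison, we have sequence-specific protection. If they protect equally, we have no evidence that the BNIP3 sequence matters.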